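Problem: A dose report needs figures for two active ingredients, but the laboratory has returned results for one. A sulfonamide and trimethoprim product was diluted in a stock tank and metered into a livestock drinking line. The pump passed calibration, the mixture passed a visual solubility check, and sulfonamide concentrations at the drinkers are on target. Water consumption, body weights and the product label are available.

Scaling from the label may credit the animals with trimethoprim they never drank. As little as a twentieth of its target can arrive alongside a normal sulfonamide level, even from a product containing organic diluent. Precipitation is the likely cause, and the loss can precede visible deposits.

1. Divide each trough target by the pump fraction to obtain its stock target.
2. Assay both ingredients in the tank and at several drinkers before each renewal and roughly 1, 4, 8 and 12 hours afterwards.
3. Divide each result by its target. If both are low early, the lines are probably filling. If one stays low, compare tank and drinkers to locate its loss.
4. For each drug, add up drinker concentration (mg/L) times intake (L/kg) across the day.
5. If recovery is poor, try a more dilute stock with a higher pump fraction, or another formulation, and retest.
6. Look for deposits daily. Flush after treatment and continue sampling, because trimethoprim can linger for days.

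Report anything unassayed as "not determined", footnoting the nominal dose and the possible shortfall. Evidence across systems is thin, so apply no standard correction.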